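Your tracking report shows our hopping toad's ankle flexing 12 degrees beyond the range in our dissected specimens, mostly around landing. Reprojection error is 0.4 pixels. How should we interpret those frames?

My best bet is that the extra flexion is real, so keep those frames. A few dissected specimens don't set an upper bound on living motion. Landing loads can push an ankle further than hand manipulation does, and your specimens are different individuals whose tissues may have stiffened. An excess concentrated around landing fits that explanation. Compare their individual flexion limits, as they may differ by 12 degrees themselves.

Landing is also where tracking is most vulnerable, though. A reprojection error of 0.4 pixels shows that the cameras agree on the points, but it doesn't show that those points follow the bones. Skin slip, blur and occlusion can all bias the angle, and bending within the long tarsal region or foot can be counted as ankle flexion.

The quickest check is to inspect the worst few frames in each raw view and plot segment lengths through the hop. Stable lengths and a smooth peak that recurs across hops support real motion. Length changes or one-frame spikes call for redigitising. Compare filtered and unfiltered angles too, since filters can overshoot at impact. If the excess sits on an offset present throughout the hop, check that the live and cadaver zero poses match.

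If the frames pass, report them as exceeding the sampled passive range, with an uncertainty from repeat digitising, and widen any model limits to include them. To test the loading explanation, flex a fresh ankle under a landing-sized load with the knee in its landing pose. If it falls short, your toad could still be more flexible, and biplanar X-ray video would be the best way to settle it.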